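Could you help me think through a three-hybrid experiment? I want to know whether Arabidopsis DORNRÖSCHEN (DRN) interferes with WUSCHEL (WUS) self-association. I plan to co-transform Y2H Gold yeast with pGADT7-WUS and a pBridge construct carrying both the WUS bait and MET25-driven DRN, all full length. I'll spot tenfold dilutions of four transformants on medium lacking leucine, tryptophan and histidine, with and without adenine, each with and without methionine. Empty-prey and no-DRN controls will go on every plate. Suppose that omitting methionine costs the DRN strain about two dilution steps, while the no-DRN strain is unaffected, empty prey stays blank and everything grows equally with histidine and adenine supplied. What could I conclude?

The three-hybrid method works best with soluble proteins that fold in yeast, enter the nucleus and do not activate the reporters alone. WUS and DRN are nuclear proteins, but both are transcription factors, and WUS has an acidic region that could autoactivate. The blank empty-prey spots exclude that at this stringency. Likewise, equal growth with histidine and adenine argues against DRN toxicity, and the unaffected no-DRN strain excludes methionine withdrawal itself.

The method also assumes that the host is a bystander. A yeast protein could mediate the effect, but it would need to engage these plant proteins well enough to cost roughly a hundredfold in plating. Yeast lacks their usual plant partners, making this less likely than DRN acting on WUS itself.

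Finally, growth reports association only if bait and prey levels and reporter function hold steady. Nothing here suggests otherwise, and an immunoblot plus an unrelated interacting pair tested with DRN would confirm it.

The reasonable conclusion is that DRN interferes with WUS self-association as measured in yeast. Two dilution steps do not mean a hundredfold loss of dimers, because growth is nonlinear. Competition for the same binding surface would need purified proteins to establish, and relevance to the meristem would need testing in plants.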